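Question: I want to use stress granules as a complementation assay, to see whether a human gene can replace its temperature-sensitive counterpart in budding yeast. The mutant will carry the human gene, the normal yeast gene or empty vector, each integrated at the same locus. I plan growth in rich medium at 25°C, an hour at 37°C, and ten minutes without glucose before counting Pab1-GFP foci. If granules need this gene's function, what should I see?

Best answer: Uneven plasmid loss is the usual worry in rich medium, but your constructs are integrated.

I would look instead at how much your positive control goes through before the assay starts. If a shared preparation pushes the readout in the same direction as the defect, it uses up the range in which a difference could appear. Something similar happens when measuring how engineered bacteria capture non-infectious virus particles. Blank particles lacking the target protein stick anyway, probably through sugars, so real capture looks small beside them.

Your benchmark is the heated strain with the normal yeast gene. If it makes few granules, all three strains may look like empty vector, and you could dismiss a human gene that works perfectly well.

An hour at 37°C can indeed suppress glucose-deprivation granules, possibly through heat-induced chaperones, although that is untested. Resuspend the cells in glucose medium prewarmed to 37°C for about ten minutes instead, then starve them for ten minutes in warm medium. Pilot this on the positive control, checking that induction stays near that of cells left at 25°C. If the brief shift doesn't inactivate your allele, try an hour at 33°C. Should the positive control still give sparse foci, reduce the heat rather than starving longer, since granules can begin dissolving by 30 minutes.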